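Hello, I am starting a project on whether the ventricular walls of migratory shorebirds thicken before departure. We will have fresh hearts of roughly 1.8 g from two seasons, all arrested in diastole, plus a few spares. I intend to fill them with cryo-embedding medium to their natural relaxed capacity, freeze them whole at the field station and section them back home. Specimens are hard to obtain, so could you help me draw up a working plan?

The most important change is to inject much less. Natural end-diastolic capacity is around threefold too high, and even one stroke volume risks rupturing the right wall as it freezes. Expansion of the medium inside stiffening tissue is the suspected cause.

1. Give each ventricle 0.0875 × M^1.05 mL, where M is grams of heart. This is half the predicted stroke volume, or about 0.16 mL at 1.8 g. Draw back any extra.
2. Freeze the spares by your field method and section them before committing the rest, as this provisional rule may need adjusting for shorebirds. Tears call for a smaller fraction, while collapsed cavities call first for a leak check. Keep one fraction for both seasons.
3. Freeze hearts aligned lengthwise, then take calibrated photographs of the mounted block at transverse intervals of 500 micrometres.
4. In intact hearts, use the two most apical consecutive sections showing the muscular right atrioventricular valve, averaging ten readings per free wall in each.
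5. Divide by equivalent diameter, 2 × √(A/π), using total section area A, and interpret the result as a comparative index.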